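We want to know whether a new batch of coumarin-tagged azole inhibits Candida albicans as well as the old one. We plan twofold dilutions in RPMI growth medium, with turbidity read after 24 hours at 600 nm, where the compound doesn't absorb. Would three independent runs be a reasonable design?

The tag's colour won't interfere at that wavelength. The long exposure is more interesting, since a probe that injures cells can alter how much of it gets in. In imaging, this azole needs rich medium instead of rhodamine's starvation buffer, and after about 150 minutes it can increase its own uptake, probably through membrane damage. Late brightness can then exaggerate ordinary accumulation.

Your endpoint, however, is growth inhibition. Any self-assisted entry is part of the potency you want to compare, so it cannot mislead you. Keep the 24-hour incubation and do three runs from separate cultures, with both batches on each plate and the usual growth and sterility controls. Treat inhibitory concentrations within one twofold step as agreeing.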